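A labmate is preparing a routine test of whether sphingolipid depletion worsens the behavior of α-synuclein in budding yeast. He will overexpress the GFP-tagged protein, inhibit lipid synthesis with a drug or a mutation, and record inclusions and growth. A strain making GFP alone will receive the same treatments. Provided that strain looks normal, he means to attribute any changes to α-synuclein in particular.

He should run membrane-anchored GFP beside the soluble version. When expressed from a high-copy GAL1 plasmid, GFP with a short plasma membrane anchor collects in inclusions in most cells given fumonisin B1 or myriocin, or lacking ELO3. It also compromises growth with fumonisin B1 or the deletion. A normal-looking soluble GFP strain gives no warning of any of this.

He can build the control by appending the Ste18 tail to GFP's C terminus. All three proteins should be similarly abundant and tested with and without each perturbation, with empty vector showing how much the treatment alone slows growth. He should count inclusions at 6 hours of induction and assess tenfold spot dilutions after 3 days on galactose at 30°C.

Should both membrane proteins hinder growth, he can try comparing their perturbed-to-unperturbed growth ratios at matched, measured abundance. Any excess defect from α-synuclein is only possibly specific, as different mechanisms could be at work. Taking each readout separately, he should drop the attribution wherever anchored GFP behaves similarly.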